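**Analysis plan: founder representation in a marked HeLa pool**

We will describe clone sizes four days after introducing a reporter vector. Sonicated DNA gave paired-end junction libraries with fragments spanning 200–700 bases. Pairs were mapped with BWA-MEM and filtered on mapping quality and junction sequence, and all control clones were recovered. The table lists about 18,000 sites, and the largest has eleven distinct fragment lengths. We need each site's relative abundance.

Length counting underestimates a clone when its molecules are numerous enough to use up the available shear lengths. That situation calls for molecular tags or a check against raw reads. Here the largest site occupies eleven of roughly five hundred lengths, so coincident breaks will be rare. No whole-read identity filter was applied that could have hidden a dominant site. We will therefore use standard fragment counting, dividing each site's distinct lengths by the sum over all sites, and report these fractions from the existing libraries.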